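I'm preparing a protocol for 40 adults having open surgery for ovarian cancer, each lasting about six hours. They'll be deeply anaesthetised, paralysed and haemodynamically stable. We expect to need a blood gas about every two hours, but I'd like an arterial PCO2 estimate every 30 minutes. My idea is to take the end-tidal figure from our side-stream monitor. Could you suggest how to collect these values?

Your routine end-tidal figures will be roughly 5–6 mm Hg too low, because gas from dead space thins out the exhaled CO2. A standard correction won't be dependable, since the difference varies and increases with arterial PCO2. I would take a special breath every half hour.

**Collecting it.** Choose a moment when the patient is making no effort and her circulation can tolerate a pause. Change to 10 breaths per minute, with inspiration and expiration near 1:2. Keep the lungs at end-inspiration for 10 seconds, then note the PCO2 as the first 4-second exhalation finishes. Go straight back to her usual ventilation.

**Interpreting it.** The whole average underestimate goes, and the result runs 1–2 mm Hg over the arterial value from just before the hold. You won't gain precision in surgical patients, as the standard deviation stays around 3. Allow up to about 8 mm Hg either way for an individual, and don't describe the result as abolishing dead space, which may still be present.

**If your machine has no pause.** Start with a sustained inflation at 30 cm H2O for 10 seconds, provided she can tolerate it. This is practicable, but its own accuracy remains unsettled, so confirm that it comes out about 1–2 mm Hg above paired gases.

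**Checking it.** In your first several patients, follow each clinically needed gas with three readings: an ordinary one, one after a 4-second expiration alone, and one after the complete manoeuvre. If the long expiration already agrees with the blood, leave out the hold. If neither agrees, you will need blood samples.

If only the complete manoeuvre agrees, adopt it for your half-hourly estimates. Switch to a blood gas during haemodynamic instability, hypocapnia or suspected embolism, and whenever 8 mm Hg would make you treat her differently.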